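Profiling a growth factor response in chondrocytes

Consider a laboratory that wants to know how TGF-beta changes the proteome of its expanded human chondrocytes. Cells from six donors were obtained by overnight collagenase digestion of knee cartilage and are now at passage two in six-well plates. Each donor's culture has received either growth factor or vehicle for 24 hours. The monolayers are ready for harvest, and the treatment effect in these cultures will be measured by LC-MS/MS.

Harvesting can distort a chondrocyte proteome when living cells must spend hours being digested out of their matrix. If the aim is to describe cells as they were in the joint, the cartilage should therefore be fixed beforehand in 0.1% paraformaldehyde for 2 hours at 4°C. Here, the cells of interest are monolayers. Their isolation long preceded treatment, and lysis buffer can reach them in seconds. No digestion separates the state being studied from its measurement, so ordinary direct lysis is correct.

1. Harvest each donor's treated and vehicle wells together. Remove the medium and rinse three times with cold PBS to clear medium proteins.
2. Cover the cells with 5% SDS in 50 mM triethylammonium bicarbonate containing protease inhibitors. Scrape the lysate into a tube.
3. Sonicate to shear DNA, clarify by centrifugation and measure protein with a BCA assay. Take an equal amount from every sample.
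4. Reduce with dithiothreitol, alkylate with iodoacetamide in the dark and acidify with phosphoric acid, using the S-Trap manufacturer's amounts for the column size.
5. Add methanolic binding buffer, load the columns and wash. Digest with trypsin at 1:10 by weight for 2 hours at 47°C.
6. Elute and dry the peptides, redissolve them in 0.1% formic acid and run them in randomized order using data-independent acquisition.
7. Filter identifications to a 1% false discovery rate, normalize the log2 intensities and inspect the samples for outliers and missing values.
8. Compare treatment with vehicle using tests paired by donor. Report proteins changing at least 1.5-fold with a Benjamini-Hochberg adjusted P below 0.05.

The resulting list can be read in the usual way, as the response of expanded chondrocytes to TGF-beta under these culture conditions.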